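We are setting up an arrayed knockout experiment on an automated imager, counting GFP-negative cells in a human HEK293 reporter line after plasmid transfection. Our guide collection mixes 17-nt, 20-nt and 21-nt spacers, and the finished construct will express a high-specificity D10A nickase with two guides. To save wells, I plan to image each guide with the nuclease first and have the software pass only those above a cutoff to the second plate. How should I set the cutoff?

Use the first plate to find strong partners, without excluding anything on its score. A guide that performs badly with a high-specificity nuclease can still work in a pair with the matching D10A nickase. A 17-nt guide at background can support paired knockout, and a weak 21-nt guide can be half of the top pair. These effects are known from a few targets in plasmid-transfected human lines, and counting cells on an imager does not alter the editing.

I would build the second plate as follows.

1. Replace any guide that is not expressed or lacks its target or PAM in your reporter. The nickase has those requirements too.
2. List opposite-strand combinations with outward-facing PAMs. Spacings up to around 100 bp work in practice.
3. Wherever you can, assign each weak guide a partner that cut well on the first plate. Do not count on two weak guides working together.
4. Choose the enzyme. Use eSpCas9(1.1)-D10A for specificity, bearing in mind that some off-target cutting can remain. For pairs with a 17-nt member, use Sniper-Cas9-D10A, which tolerates that length better but is less specific with full-length guides.
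5. For each weak guide, include wells for the pair with nickase, each member alone with nickase, and the weak guide with nuclease. Add a non-targeting control and a pair known to work. Equalize total DNA across wells.
6. Retain a new pair if its GFP loss is clearly above both single nicks and the weak guide's nuclease well. That tells you pairing recovered activity, without telling you how.
7. If a pair fails, try a different partner, Sniper-Cas9-D10A or ordinary D10A before redesigning. If the known pair fails too, fix the assay first.

This workflow has not been benchmarked against pairing only nuclease winners, but it does find good pairs that a cutoff would remove. Have the software sort pairs by GFP loss with the nickase you will use, and build the top one.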